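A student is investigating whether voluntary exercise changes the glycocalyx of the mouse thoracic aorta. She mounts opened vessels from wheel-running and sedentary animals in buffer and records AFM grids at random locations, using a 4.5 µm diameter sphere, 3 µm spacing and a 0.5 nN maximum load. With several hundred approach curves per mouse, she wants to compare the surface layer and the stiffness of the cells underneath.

Question 1. Why would averaging brush fits across each aorta mislead her?

Only parts of the surface carry a coat. Elsewhere, cells that stiffen under the probe produce an artificial short length and high modulus. A difference in coated area would therefore appear as a difference in thickness and stiffness, even with medians.

Question 2. How can she tell the sites apart?

She keeps all curves, including those without a modulus plateau. Fitting F = (16/9)E√R δ^(3/2) near contact gives a shallow modulus, and fitting near peak load gives a deep modulus and contact position Z₀. Here R is probe radius and δ is indentation.

The deep fit supplies the separation h = Z₀ − Z + d + δ, with deflection d and piezo position Z increasing toward the tissue. She obtains tentative length L and grafting density N from F = 50k_BT R N^(3/2) L exp(−2πh/L), within 0.2 < h/L < 0.9.

She then models log L and log deep modulus as a two-component Gaussian mixture, selects the best of many random starts and gives each curve its most probable class. Long and soft means covered, while short and stiff means bare.

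Because two classes always emerge, she checks for patches on the map and covered-site shallow moduli of roughly 0.1–0.5 kPa. Partial hyaluronidase digestion should enlarge the bare class while leaving both centers similar.

Question 3. What should she report for each mouse?

Above all, she gives the covered fraction separately from length, which comes only from covered sites. Bare-site L and N are discarded. Cell stiffness is the deep modulus where covered and the shallow modulus where bare. Lengths and moduli are averaged logarithmically. She also gives effective coverage by multiplying covered fraction by mean covered-site NL. Validation is limited and has not included staining, so "bare" means only that the probe detected no brush.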